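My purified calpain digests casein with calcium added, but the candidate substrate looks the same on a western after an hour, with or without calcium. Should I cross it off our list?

Not yet. Casein shows that the enzyme is active, but it is an easy substrate, and a western can miss real cleavage. Calpain often trims just a few terminal residues, which barely shifts a band and leaves most epitopes in place, and a strong signal can hide partial digestion. It also autolyses in calcium, so it may have been active for only part of your hour.

I would repeat with 1:100, 1:20 and 1:5 molar ratios of enzyme to substrate at 25 to 30°C, sampling at 0, 5, 20 and 60 minutes and adding fresh enzyme halfway. Use pH 7.5 buffer with 1 mM DTT and 2 to 5 mM free calcium, plus an EGTA control. Spike casein into a parallel reaction containing your candidate. If it survives, something in that sample is inhibitory, such as EDTA, leupeptin or calpastatin from a lysate, so exchange the buffer or purify further.

Load lightly, run the gel longer, and use Coomassie or antibodies against both ends. Losing a terminal tag can reveal a clip too small to resolve, and intact mass is better still if the protein is pure. If the candidate has disordered tails, you can also put a dye at the tip of each in turn and scan a Tris-Tricine gel for the released peptide, keeping the front on the gel.

If it stays intact, ends included, while the spiked casein disappears, move it down the list. I would only pursue it then if you have cellular evidence, since cleavage might require phosphorylation or a binding partner.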